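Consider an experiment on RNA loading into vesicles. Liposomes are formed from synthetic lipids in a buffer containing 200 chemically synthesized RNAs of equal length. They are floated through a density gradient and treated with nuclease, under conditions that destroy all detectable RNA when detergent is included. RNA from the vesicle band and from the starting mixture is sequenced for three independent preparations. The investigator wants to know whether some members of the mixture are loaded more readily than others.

Every component of these vesicles is synthetic, so each RNA in the band came from a known input. That makes the starting mixture the proper reference.

Particles harvested from cells require more. Cellular complexes can travel with them through a gradient and may shield RNA from nuclease, so lightly loaded particles can appear to contain transcripts that would be there without them. Candidates must then be judged against the same fraction from identically processed cells lacking the particles. Here no cellular material enters the procedure, and there is no such background to measure. The detergent test also supports the reading that protection depends on intact membranes. The usual comparison with input can go ahead.

1. Assign reads to the 200 known RNAs, using identical settings for all six libraries.
2. Remove species too scarce in the input to be measured reliably.
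3. Convert counts to counts per million (CPM) by dividing each by its library total and multiplying by one million.
4. Calculate relative loading as vesicle CPM divided by input CPM within each preparation. Sequence-dependent library biases largely cancel when both samples are prepared alike.
5. Test the raw counts in a package such as edgeR, with preparation as a blocking factor, and apply the Benjamini–Hochberg correction.
6. Report each ratio with its spread across preparations and its adjusted p value.
7. Confirm the largest differences with an independent assay, such as RT-qPCR against standards of the same RNAs.

A ratio near one means that a species is loaded about as readily as the pool overall, while a reproducibly higher ratio indicates preferential loading. These ratios describe proportions. If the overall yield of encapsulated RNA is also wanted, divide the mass of protected RNA recovered by the mass supplied, remembering that this figure includes losses during flotation.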